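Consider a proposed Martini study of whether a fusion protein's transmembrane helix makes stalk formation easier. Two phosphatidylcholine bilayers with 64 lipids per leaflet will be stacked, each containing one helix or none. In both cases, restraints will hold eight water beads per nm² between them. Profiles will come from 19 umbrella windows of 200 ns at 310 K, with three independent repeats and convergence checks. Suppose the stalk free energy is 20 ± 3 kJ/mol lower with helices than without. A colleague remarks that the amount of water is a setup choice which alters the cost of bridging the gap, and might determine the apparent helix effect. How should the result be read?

The colleague's mechanism is real, since a wider water gap makes a stalk more expensive, and changing hydration can move that cost by tens of kJ/mol. But both systems here hold the same water per unit area. Eight beads per nm² represent 32 molecules per nm², a layer roughly 1 nm thick, so the basic cost of crossing it is shared.

If the conclusion turned out wrong despite converged profiles and agreeing repeats, I would look for a hidden mismatch in the effective gap, because every repeat would inherit it. A helix adds roughly 1–2 nm² to a patch of about 40 nm², so even ignoring that area when counting water would alter hydration by only a few percent. I would roughly expect that to be worth a few kJ/mol at most, well short of 20, and matching per area already deals with it. Helix ends might displace some water or pucker the nearby surface, but that is part of what inserting a helix physically does.

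The other way to go wrong is to carry the number over to different conditions. The helix effect could be larger or smaller at another hydration, and a second water level would show how much. That limits how widely I can quote the value, but it does not make the matched comparison an artefact.

I would read the result as real stabilisation of the stalk by the helices, by 20 ± 3 kJ/mol, in this Martini system at eight water beads per nm² and this helix concentration. With RT about 2.6 kJ/mol, that corresponds to an equilibrium stalk weight roughly two thousand times higher, uncertain by about threefold. The chosen hydration should be stated alongside the result, but it does not explain the difference away.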